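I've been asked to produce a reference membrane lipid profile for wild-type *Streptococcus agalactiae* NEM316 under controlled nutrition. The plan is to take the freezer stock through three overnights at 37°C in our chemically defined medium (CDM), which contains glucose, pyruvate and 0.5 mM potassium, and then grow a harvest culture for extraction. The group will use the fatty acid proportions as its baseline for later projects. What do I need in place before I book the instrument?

A lipid profile is an average over whichever cells are in the flask at harvest, and mine would be the descendants of three overnights in CDM. That is long enough for this medium to enrich NEM316 for mutations in *fabT*, which encodes the repressor of fatty acid synthesis. I could end up filing the lipids of a partly mutant population as our wild-type baseline. Healthy growth wouldn't warn me, since these mutants can look normal, and I can't assume that cutting back to one overnight is safe.

So sequencing comes before extraction. I'll Sanger-sequence *fabT* from the stock and from triplicate cultures in CDM and Todd Hewitt broth (TH), after passages one and three. The DNA must come from whole cultures, because a picked colony could miss a mixture. I'll look for double peaks and for the overlapping traces that follow a frameshift. At a double peak, the mutant fraction is roughly mutant height / (mutant height + wild-type height).

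If everything is clean, preculture of the tested length is reasonable. Mutants in the stock or TH would mean restarting from a verified colony. If they turn up only in CDM, I'll first try a late switch, although it is unproven as a preparation:

1. I'll grow three colonies separately overnight in TH.
2. I'll dilute each into fresh TH, grow to an OD600 of about 0.4, and freeze a reference pellet.
3. I'll wash twice in CDM and inoculate at about 0.05.
4. I'll let the cells adjust in the harvest flask, noting the lag and following log OD to find exponential growth.
5. I'll record CDM generations as log2(harvest OD/starting OD). Harvesting at 0.4 would make three.
6. I'll split each harvest between lipid extraction and *fabT* sequencing.

I'll order the primers today, and build the baseline from harvests whose traces match their wild-type reference pellets.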